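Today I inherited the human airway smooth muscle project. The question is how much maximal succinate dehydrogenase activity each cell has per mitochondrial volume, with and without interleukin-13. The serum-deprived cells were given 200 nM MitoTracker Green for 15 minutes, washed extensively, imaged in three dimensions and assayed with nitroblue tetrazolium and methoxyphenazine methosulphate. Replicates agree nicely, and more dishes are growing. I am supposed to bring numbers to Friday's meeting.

Simply dividing these rates by volume density would probably understate capacity. MitoTracker Green can suppress the activity despite the washes and the electron carrier, and agreement between replicates cannot reveal a shared bias. With no established correction available, I need unstained sister dishes from both conditions to gauge the loss. For paired values, I will repeat the experiment using matrix-targeted GFP, which seems to preserve activity. Support for that is slim, so I will confirm it against unlabelled cells. I cannot pool old and new volumes, because GFP densities run higher.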